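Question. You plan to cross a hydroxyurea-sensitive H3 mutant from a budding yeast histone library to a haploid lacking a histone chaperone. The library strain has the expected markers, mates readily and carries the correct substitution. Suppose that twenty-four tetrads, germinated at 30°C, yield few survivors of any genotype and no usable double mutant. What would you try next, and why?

Model answer. One parent is an inherited stock whose checks cover little of its genome. Unrecorded changes in such material masquerade as experimental effects, as when a wheat line thought to lack a chromosome tip retains a piece of it and distorts a gene map. Here an unrecorded genome doubling would make the cross triploid, killing spores indiscriminately and inviting a false claim of synthetic lethality.

Histone library strains may diploidize and still mate, so I would measure DNA content beside known haploids and diploids before crossing again. Their phenotypes can also vanish or worsen when rebuilt. I would therefore integrate the allele into a fresh haploid, sequence it, and cross in the second H3-H4 deletion and the chaperone deletion. Using several ploidy-checked isolates and an identically built wild type, I would then test whether sensitivity follows the allele.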